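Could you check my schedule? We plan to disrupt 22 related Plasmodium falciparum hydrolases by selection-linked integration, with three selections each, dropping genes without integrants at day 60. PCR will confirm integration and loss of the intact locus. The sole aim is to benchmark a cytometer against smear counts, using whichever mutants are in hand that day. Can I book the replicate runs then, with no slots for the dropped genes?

Leftover wild-type parasites would be most people's concern, but your PCR covers that. What caught my eye was sorting genes by whether a procedure fails. When most candidates are ordinary, occasional technical failures can outnumber real exceptions, and they mislead if each is scored as a finding. In daily brain images, for instance, a synaptic spot that merely moves gets counted as lost.

Here, several dispensable hydrolases may well yield nothing, and calling them "likely essential" would exaggerate how many the parasite needs. But your booking depends only on which lines exist at day 60. An essential gene and a faulty construct both leave you without a culture to count.

So go ahead and book replicates for the verified lines alone. The dropped genes remain undetermined, and your benchmark needs no further work on them.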